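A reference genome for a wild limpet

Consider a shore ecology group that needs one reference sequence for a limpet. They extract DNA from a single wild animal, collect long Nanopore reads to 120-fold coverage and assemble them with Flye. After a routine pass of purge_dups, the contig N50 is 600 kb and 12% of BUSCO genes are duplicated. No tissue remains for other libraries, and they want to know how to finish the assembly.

Divergent alleles both duplicate loci and break contigs, and further purging cannot mend the breaks. Instead, align the reads to the whole draft, flagged haplotigs (redundant allelic contigs) included, using LAST and last-split. Discard reads assigned to haplotigs and reassemble all others from scratch. Repeat until purge_dups flags none, resetting its cutoffs each time because filtered regions lose about half their depth. Among rounds that preserve BUSCO completeness, choose the best balance of contiguity and low duplication, which may come before the last. Evidence is limited to tunicates, so compare against your once-purged draft.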